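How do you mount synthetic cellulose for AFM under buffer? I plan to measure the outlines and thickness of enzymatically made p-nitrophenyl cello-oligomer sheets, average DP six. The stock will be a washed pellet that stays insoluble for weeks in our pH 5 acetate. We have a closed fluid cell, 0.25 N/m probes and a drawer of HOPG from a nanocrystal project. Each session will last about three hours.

Best answer: People usually fear that such short chains will dissolve during imaging, but material that lasts weeks in your buffer should last an afternoon.

Think instead about the fact that AFM only sees what has attached to a solid. With particles built from many small molecules, changing that solid can change the picture. The explanation is probably that different surfaces either reorganise the particles or collect different ones from the mixture, though nobody has settled which.

In your case the convenient solid is the HOPG. It serves for native nanocrystals, but your material appears on it as soft discs, with tracking too poor for dependable outlines. The discs are only about half a nanometre lower than the sheets, so you could easily accept them and report that your enzyme makes round particles.

Use hydrophilic mica, freshly cleaved and untreated. The evidence is mostly qualitative, but on mica you get rigid sheets about 4 nm thick. Put 60 µL of a 4 mg/mL suspension in water on roughly 1 cm² and let it dry for 16 hours. Rinse, gently blow off the droplets, and rehydrate in 50 mM acetate. Adsorbing a dilute sample without drying might work too, but has not been tested. Keep the tapping force low, skip the overlapping piles, and take several profiles across each isolated sheet on the mica.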